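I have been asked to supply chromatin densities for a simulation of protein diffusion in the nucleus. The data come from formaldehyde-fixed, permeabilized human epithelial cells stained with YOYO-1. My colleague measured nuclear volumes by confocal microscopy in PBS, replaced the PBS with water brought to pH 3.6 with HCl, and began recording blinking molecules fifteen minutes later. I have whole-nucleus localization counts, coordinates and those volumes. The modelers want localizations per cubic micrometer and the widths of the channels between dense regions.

Most people would divide each count N by its PBS volume V and read channel widths straight from the coordinates. But my counts and volumes describe different states. Fixed nuclei plunged into that acid lose roughly 40% of their volume within ten minutes, although such low salt would suggest swelling.

Without paired stacks, my best estimate of density during recording is N/(0.6 × V), about 1.7 times N/V. I will state which volume I used. The factor rests on limited evidence from one human line, so I should measure spare nuclei before and after the same exchange.

Uniform contraction would shorten lengths by about 16%, but I cannot assume rescaling restores the channels. For those, I need new recordings with slow acidification, which distorts much less and gives better localizations. I will seal stained cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, wait three to five hours for the pH to approach 3.7, and check volumes again. Until then, the simulation's geometry is provisional.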